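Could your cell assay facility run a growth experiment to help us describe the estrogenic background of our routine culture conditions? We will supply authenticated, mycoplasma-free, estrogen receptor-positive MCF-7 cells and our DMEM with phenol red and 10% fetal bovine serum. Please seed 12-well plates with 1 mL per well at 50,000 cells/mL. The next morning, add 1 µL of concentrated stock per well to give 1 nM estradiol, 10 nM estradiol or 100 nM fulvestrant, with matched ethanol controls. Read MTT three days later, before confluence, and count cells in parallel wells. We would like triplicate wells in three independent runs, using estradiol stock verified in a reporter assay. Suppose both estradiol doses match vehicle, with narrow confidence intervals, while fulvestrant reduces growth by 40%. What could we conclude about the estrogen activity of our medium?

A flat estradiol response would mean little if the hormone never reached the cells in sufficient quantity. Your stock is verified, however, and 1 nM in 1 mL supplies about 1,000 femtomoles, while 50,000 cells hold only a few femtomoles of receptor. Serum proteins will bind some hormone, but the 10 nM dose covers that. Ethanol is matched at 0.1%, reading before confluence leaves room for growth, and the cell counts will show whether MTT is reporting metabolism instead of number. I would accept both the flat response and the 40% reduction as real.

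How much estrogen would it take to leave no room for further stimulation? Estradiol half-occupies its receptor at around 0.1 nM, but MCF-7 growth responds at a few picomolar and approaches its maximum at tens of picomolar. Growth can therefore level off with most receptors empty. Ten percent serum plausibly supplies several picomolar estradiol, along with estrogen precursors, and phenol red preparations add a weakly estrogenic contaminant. Several picomolar plus a weak contribution does not clearly reach that maximum, so something else could be flattening the response. The cells will sit in the same milliliter for four days, changing it as they grow. It has been found experimentally that at 50,000 cells/mL, unchanged medium can hide an estradiol response that appears with sparse seeding and daily replacement. Secreted factors seem responsible, although they are unidentified and the evidence is narrow. A tenfold higher dose does not overcome the effect.

Your supposed result would therefore show that growth depends partly on the receptor and that estradiol adds nothing in this format. It would not show that your medium supplies saturating estrogen. Fulvestrant cannot settle that, since blocking a partly stimulated receptor would also slow growth.

I would add plates seeded at 10,000 cells/mL in your usual medium. After overnight attachment, replace it completely with fresh medium containing 1 nM estradiol or vehicle, and repeat every 24 hours until the counts on day three. If estradiol now increases cell number over its own vehicle, your medium was leaving room for stimulation all along.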